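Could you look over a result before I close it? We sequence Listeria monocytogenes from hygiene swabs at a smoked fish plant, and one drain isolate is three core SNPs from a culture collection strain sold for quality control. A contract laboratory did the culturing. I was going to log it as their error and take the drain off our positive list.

Keep the drain provisionally positive. A control strain's descendants can circulate with core genomes indistinguishable from stocks, so similarity cannot establish an error. This is known for Salmonella ATCC 14028, but may not hold for your strain. Check whether independent laboratories that never use it have recovered close matches, and confirm those records with the submitters.

Above all, ask the contractor whether they handled that strain, and when, and send fresh swabs elsewhere. Also inspect the assembly. Engineered markers indicate laboratory origin, newly acquired natural plasmids or prophages favour time outside, and finding neither decides nothing.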